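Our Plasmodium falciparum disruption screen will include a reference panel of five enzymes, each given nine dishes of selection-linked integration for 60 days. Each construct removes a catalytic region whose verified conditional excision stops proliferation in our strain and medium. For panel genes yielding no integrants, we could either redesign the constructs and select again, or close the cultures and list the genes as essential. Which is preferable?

Listing a gene as essential after recovering nothing would normally draw an objection from me. A method that sometimes misfires on ordinary cases can generate more false exceptions than there are true ones. In a redundant enzyme family, most genes that resist disruption can thus be dispensable, and they must stay undetermined until independent genetics decides.

That error, however, requires dispensable genes among those being judged, and this panel contains none. Removing the same regions already stops growth in the same strain and medium. Even a defective construct could not make the label wrong, and a redesigned one should give the same empty dishes.

Take the second course. Close those cultures at day 60 and list the five genes as essential, citing the conditional excisions as the evidence.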